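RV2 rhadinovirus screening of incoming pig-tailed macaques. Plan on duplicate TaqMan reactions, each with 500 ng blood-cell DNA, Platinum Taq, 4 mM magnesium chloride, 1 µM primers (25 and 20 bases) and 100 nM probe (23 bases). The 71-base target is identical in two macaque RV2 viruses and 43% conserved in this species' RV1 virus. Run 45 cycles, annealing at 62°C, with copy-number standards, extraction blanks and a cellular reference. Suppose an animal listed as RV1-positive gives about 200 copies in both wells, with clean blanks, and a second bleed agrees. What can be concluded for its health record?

A TaqMan signal requires both primers to bind and extend, and the probe to bind between them and be cleaved. Here the three oligonucleotides cover 68 of the target's 71 bases. Could the animal's RV1 infection produce the signal? At 43% conservation, RV1 differs at about 40 positions, which means many mismatches across the binding sites. Amplification and probe cleavage at 62°C are not credible, even with generous primer and magnesium concentrations.

About 200 copies is well above the range where sampling makes detection erratic. Agreement between wells, clean blanks and a concordant second bleed make contamination or a sample mix-up very unlikely. Since 500 ng represents roughly 80,000 diploid cells, the load is roughly 2,500 copies per million cells, to be adjusted using the cellular reference.

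Record the animal as RV2 DNA-positive in blood, confirmed on two bleeds, and therefore co-infected with RV1 and RV2 given its existing status. Enter the normalised load and both dates. Rhadinovirus infection persists for life, and this result does not by itself indicate disease.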